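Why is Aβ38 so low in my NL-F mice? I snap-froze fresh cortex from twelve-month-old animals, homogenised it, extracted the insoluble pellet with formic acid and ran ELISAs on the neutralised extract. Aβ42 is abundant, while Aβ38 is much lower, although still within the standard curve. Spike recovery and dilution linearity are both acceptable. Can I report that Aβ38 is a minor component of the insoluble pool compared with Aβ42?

These numbers come from dissolving aggregated Aβ and measuring the released peptides against standards. The acid is meant to break up the deposits, and you collect the liquid they end up in.

Weak Aβ38 does deserve suspicion in paraffin sections of knock-in brain fixed with paraformaldehyde and then treated with formic acid. There, the signal can smear or disappear and plaques can look diffuse, so you would compare against a Bouin's-fixed hemisphere before believing it.

Your cortex was frozen fresh and never fixed, and your measurement does not depend on peptide staying in place on a slide. That problem does not apply, so yes, report the result.

Subtract blanks, read each peptide from its own curve, and correct for neutralisation and all other dilutions. Multiply by extract volume and divide by tissue mass. Convert to molar amounts, calculate the Aβ38 to Aβ42 ratio for each mouse, and summarise across mice. Include your recovery checks and the kits' stated cross-reactivity. A predominance of Aβ42 is expected in this line.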